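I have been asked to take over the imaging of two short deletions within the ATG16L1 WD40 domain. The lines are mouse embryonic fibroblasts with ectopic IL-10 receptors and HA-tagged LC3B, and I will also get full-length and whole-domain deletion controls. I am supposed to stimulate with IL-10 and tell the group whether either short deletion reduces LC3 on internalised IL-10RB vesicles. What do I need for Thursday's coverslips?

My main need is bafilomycin A1. If I used just IL-10, all four lines would sit near the floor, and I might wrongly call both short deletions harmless. With the drug given first, full-length cells have substantial overlap and cells missing the domain have less. That WD40 dependence survives the treatment, so I have no reason to avoid it.

My opening guess is 100 nM for 90 minutes on every line, then 50 ng/ml IL-10 for 30 minutes in the same medium. I will fix for five minutes in 100% methanol at −20°C and stain.

I also need drug-only coverslips. Should they match the combination for LC3-positive receptor vesicles per cell, I won't claim a ligand effect. My spreadsheet gets columns for the positive fraction, shifted-channel chance overlap and total vesicles, because losing the domain also lowers early vesicle numbers.

If the controls run together, I will revise dose or timing. If they separate, I will score each short deletion as (variant − whole-domain deletion)/(full-length − whole-domain deletion) and present it as overlap under bafilomycin.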